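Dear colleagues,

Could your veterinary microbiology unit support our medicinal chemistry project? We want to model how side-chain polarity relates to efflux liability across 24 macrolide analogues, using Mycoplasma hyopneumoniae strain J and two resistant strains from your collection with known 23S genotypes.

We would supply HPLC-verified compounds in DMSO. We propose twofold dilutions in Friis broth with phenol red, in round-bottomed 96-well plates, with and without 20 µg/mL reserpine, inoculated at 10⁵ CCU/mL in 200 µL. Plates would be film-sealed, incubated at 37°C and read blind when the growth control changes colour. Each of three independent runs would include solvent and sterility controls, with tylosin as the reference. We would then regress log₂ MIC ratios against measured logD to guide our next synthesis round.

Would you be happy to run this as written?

Taking an MIC ratio is attractive because each analogue serves as its own reference. Intrinsic potency, binding to serum in Friis broth and adsorption to plastic should largely divide out. Phenol red is an appropriate readout for this organism, and sealing limits colour drift from gas exchange. The 23S changes should also affect both halves of a ratio similarly, although resistant strains with off-scale MICs would supply no usable ratio.

The larger difficulty is that reserpine may do more than inhibit pumps. It is lipophilic, and 20 µg/mL, roughly 33 µM, could disturb the membrane or slow the metabolism of a fastidious organism with no cell wall. Plates are read when the growth control changes colour, yet no control containing reserpine alone is specified. If reserpine delays acidification, partly inhibited wells will still look negative at that moment, lowering the apparent MIC without any change in efflux. Solvent and sterility controls cannot reveal this.

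Nor would that error necessarily be a constant offset in the regression. Membrane disturbance could help polar analogues enter more than it helps lipophilic ones, producing a convincing trend with logD that actually reflects permeability. With twofold dilutions, even a one-well artefact could rival the signal.

A flat result would also be ambiguous. Nothing supplied establishes that these strains have a reserpine-sensitive macrolide pump, and ribosomal resistance does not imply one. Tylosin checks the consistency of susceptibility testing but is not an established positive control for efflux here.

The full panel should wait for two precautions. First, include reserpine-only growth controls for every strain, using a concentration that does not delay colour change and reading each arm against its own control. Second, confirm in a small accumulation pilot, using analogues at both polarity extremes, that reserpine blocks energy-dependent export. Whether reserpine impairs these strains is uncertain, but it is fairly clear that the ratios alone risk steering synthesis by something other than efflux.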